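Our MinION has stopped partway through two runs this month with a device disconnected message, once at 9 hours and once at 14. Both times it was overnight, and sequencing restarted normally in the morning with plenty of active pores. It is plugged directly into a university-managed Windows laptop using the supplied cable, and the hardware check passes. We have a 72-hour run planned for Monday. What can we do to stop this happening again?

My best bet is that the laptop is sleeping or powering down its USB port overnight, possibly under a university policy. Scheduled updates or restarts come next, followed by a marginal cable or port.

Get the two failure times from the MinKNOW logs and look them up in Event Viewer, under Windows Logs, then System. Kernel-Power events 42 or 506 indicate sleep or standby, while event 1074 indicates a requested restart. If there is no power or update activity, suspect USB suspension or the connection, and change the cable and port too.

Set sleep and hibernation to Never on mains power, set lid closure to Do nothing, and disable USB selective suspend. In Device Manager, untick the option allowing Windows to turn off each USB hub. Keep the screen on too, as screen timeout can trigger standby. Ask IT now to exempt the laptop from power policies, forced restarts and overnight maintenance through next Friday, since central settings can override yours.

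Before Monday, leave a used flow cell running overnight, ideally for 24 hours, with the cable secured and the charger in a socket that stays live. If that fails or IT can't help, borrow a suitable unmanaged computer. During the real run, check it each evening and morning. If it stops, restart promptly and combine the outputs, as data already written are safe.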